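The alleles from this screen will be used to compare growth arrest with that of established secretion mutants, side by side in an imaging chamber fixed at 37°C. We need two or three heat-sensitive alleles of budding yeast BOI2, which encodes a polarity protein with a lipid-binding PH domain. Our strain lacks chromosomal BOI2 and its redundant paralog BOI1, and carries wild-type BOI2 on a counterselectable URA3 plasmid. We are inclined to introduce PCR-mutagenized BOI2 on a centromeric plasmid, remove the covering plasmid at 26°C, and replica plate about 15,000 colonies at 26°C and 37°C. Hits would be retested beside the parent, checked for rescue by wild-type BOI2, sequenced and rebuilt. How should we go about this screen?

A colony that grows at 26°C and fails at 37°C could owe that to something other than its BOI2 allele. Transformation can introduce chromosomal mutations, and some host strains tolerate heat poorly. However, a weak host would show up when you retest beside the parent, an unrelated defect would generally not be rescued by wild-type BOI2, and a chromosomal mutation would be left behind on rebuilding. Your follow-up already covers these.

The next question is whether growth really depends on the mutagenized copy. Loss of both paralogs is lethal in some backgrounds and tolerated in others, and suppressors can arise. If your double deletion survived at 26°C but not at 37°C, simple nulls could pass as conditional alleles. But nulls are common after PCR mutagenesis, so you would see a flood of hits, many with early stops or frameshifts on sequencing. That would be hard to mistake for success.

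Your alleles will also sit on a plasmid, whereas established secretion mutations are usually chromosomal. Centromeric plasmids vary somewhat in copy number and are lost in a few percent of divisions, so occasional cells could arrest for that reason alone. The same happens with wild-type BOI2 on a plasmid, though, and a small minority of cells cannot mimic a population-wide arrest after warming.

That leaves yield. A cutoff of 37°C will miss alleles that fail only at higher temperatures, but those would be useless in your chamber anyway. The folded PH domain is central to the essential function and offers a plausible target for destabilizing substitutions. Even if only one colony in a thousand were heat sensitive, you would have about fifteen candidates, and counterselecting at 26°C preserves them until the test.

I would go ahead as planned. The yield is uncertain, but I am fairly confident that this screen suits your purpose, because it selects alleles at the very temperature at which you need them to arrest growth.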